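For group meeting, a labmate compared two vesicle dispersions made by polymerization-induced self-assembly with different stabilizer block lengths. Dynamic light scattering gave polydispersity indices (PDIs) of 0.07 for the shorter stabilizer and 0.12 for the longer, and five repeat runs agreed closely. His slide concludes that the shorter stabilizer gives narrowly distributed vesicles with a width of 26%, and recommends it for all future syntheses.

The 26% is simply √0.07, so every conclusion rests on PDI. That index is sensitive to aggregates and underweights small particles, so a broad mixture can score below 0.1 and this ranking could be backwards. Repeats show only precision. He should withdraw the width and the recommendation, inspect both dispersions by transmission electron microscopy, and fit small-angle X-ray scattering curves with a vesicle model. Rank by radius standard deviation over mean radius, where about 15% is relatively narrow and 30% is broad. Meanwhile, the slide should say that uniformity is unestablished.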